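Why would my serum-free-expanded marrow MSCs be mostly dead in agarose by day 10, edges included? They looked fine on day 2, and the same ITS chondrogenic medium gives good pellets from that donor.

My best bet is that plain ITS medium can't sustain these cells once they're dispersed in agarose, even though it suits pellets. Agarose gives isolated MSCs nothing to attach to, whereas pellets supply cell contacts, which may explain the difference. Dead edges argue against poor diffusion, and day 2 survival against heat damage.

Compare these with your current gels by live/dead staining on days 2, 7 and 10:

1. Start by adding 5% of your defined expansion medium throughout induction. With SPE-IV, this can preserve viability and still allow chondrogenesis. The best dose is uncertain, so titrate other media around 5% and check differentiation too.
2. Restore cell contact by embedding clusters of 50 to 200 cells, formed in microwells over 24 to 48 hours.
3. Provide attachment by blending in about 1 mg/mL neutralised collagen I.
4. Use ITS+ with albumin and linoleic acid, if yours lacks them. It may not replace the expansion medium, whose protective ingredient is unknown.

If nothing helps, switch to fibrin with aprotinin or, if serum is acceptable, try expanding in 10% FBS with FGF-2.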